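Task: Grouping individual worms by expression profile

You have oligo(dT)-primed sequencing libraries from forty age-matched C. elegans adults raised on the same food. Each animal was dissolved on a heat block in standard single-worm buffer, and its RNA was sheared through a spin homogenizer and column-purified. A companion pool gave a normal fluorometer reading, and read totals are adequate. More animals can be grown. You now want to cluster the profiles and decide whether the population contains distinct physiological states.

Likely problem: The clusters could reflect RNA damage. Warm incubation in detergent and proteinase K can degrade RNA substantially without lowering its amount, regardless of later shearing or purification. Fragmented RNA produces short cDNA concentrated at 3′ ends, and differing damage among tubes can resemble differing biology.

Check: Plot gene-body coverage for each animal and review its cDNA trace. Distrust groups that track 3′ bias or cDNA length. Similar coverage across animals is not enough, because all may be damaged.

Remedy: Collect fresh worms and mill them intact, with no digestion beforehand. Expect about as much RNA in far better condition. These settings are starting points.

1. Pilot the procedure on three pools of about 30 worms. Measure yield by fluorometry and integrity by capillary electrophoresis, seeking sharp ribosomal peaks and an RNA Quality Number of 8 or higher.
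2. Load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol, which quickly disables released nucleases.
3. Transfer one washed animal with minimal liquid and verify its arrival. Include a control pool in the batch.
4. Run the TissueLyser straight away at room temperature for 2 minutes at 20–30 Hz. Turn the rack around and run it again.
5. Spin at full speed for 3 minutes and keep the supernatant.
6. Store it at −80°C, or mix with one volume of 70% ethanol and purify by RNeasy, using the minimum elution volume.
7. Recheck cDNA size and coverage for every animal before clustering.

Adjustments: Leftover carcasses or low recovery call for longer milling or smaller beads. Poor integrity calls for less delay and warming.

Limits: The integrity evidence is sparse and rests on pools. Individual libraries may fall slightly short of bulk quality. Tell your facility that one worm supplies too little RNA for reliable routine checks.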